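Dear student,

When does a dark patch mean that a protein is missing? Where alpha-synuclein aggregates in the brain, an antibody aimed at the edge of the aggregate's core can show nerve terminals as vacant. One aimed further away still detects protein, so the first site is possibly obscured.

Or take antibody fragments that decorate single HIV envelope subunits but ignore intact trimers. It looks as though binding breaks the trimer apart, but the closed trimer probably just shields their site. Both cases tempt us to invent biology from a failure to bind.

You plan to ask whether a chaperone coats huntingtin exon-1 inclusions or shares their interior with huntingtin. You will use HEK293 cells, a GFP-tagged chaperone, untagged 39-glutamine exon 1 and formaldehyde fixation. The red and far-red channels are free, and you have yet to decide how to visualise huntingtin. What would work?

Your reference image will depend on binding inside an aggregate, where a site may be plentiful yet unusable. The interior could go dark as those terminals do, or stay bare like the trimer. A central chaperone signal would then seem to sit in a huntingtin shell, and you would wrongly conclude that the proteins segregate.

For reasons still unknown, huntingtin antibodies differ in this respect: one clone can fill the ring drawn by another. Use both channels, one for a C-terminal antibody and one for a proline-repeat antibody from a different host. Test several repeat clones, skip retrieval and include untransfected cells. Run line profiles through all three signals. A filled ring would argue against general antibody exclusion and for differing epitope availability. Only after that comparison should you assign the chaperone its place.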